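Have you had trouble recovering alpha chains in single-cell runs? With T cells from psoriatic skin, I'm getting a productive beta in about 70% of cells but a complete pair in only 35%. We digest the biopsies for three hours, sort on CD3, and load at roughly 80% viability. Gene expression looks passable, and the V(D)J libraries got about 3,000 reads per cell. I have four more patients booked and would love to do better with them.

Alpha dropout is common because alpha transcripts are less abundant than beta, but 35% pairing leaves room to improve. I'd work through these in order:

- Your V(D)J depth is below the 5,000 reads per cell that 10x recommends. Resequence one existing library to about 10,000 before the next patient. If pairing climbs, top up the rest. If it doesn't, the loss is upstream.
- Three hours of digestion may be costing you RNA. Low gene expression UMIs and high mitochondrial fractions in beta-only cells would support this. Try finely minced tissue for 60 to 90 minutes in collagenase IV or Liberase TL with DNase, checking yield on spare skin first.
- Dying cells release RNA that can create beta-only barcodes. Recalculate pairing using only T cells that pass expression QC. For new samples, include a viability dye, sort with a 100 micron nozzle into cold medium with serum, and load within about 30 minutes, aiming for over 90% viability.

With the next patient, include hashtagged blood T cells. Good pairing in blood alone points to the tissue preparation, while poor pairing in both points to the library workflow.

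If deeper sequencing doesn't rescue the old samples, repeat the TCR enrichment from leftover cDNA. For expanded clones, you can also infer missing alphas from paired cells with the same beta nucleotide sequence in that patient.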